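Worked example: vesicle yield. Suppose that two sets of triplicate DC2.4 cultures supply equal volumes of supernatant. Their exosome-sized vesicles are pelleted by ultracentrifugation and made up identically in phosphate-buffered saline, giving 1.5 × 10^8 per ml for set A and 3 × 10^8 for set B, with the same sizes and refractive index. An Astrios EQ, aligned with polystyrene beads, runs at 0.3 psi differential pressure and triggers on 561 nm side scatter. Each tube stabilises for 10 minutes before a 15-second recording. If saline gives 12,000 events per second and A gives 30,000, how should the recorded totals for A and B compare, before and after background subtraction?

I'll start with the saline, which contributes particles of its own alongside the instrument's optical noise. Subtracting its 12,000 events per second leaves 18,000 for A. At 1.5 × 10^8 vesicles per ml, that corresponds to about 7 µl per minute if all are detected, a plausible flow. Matching sizes and refractive indices mean that the same fraction should cross the threshold in both sets. The polystyrene beads scatter more strongly than similarly sized vesicles, but they only set the alignment.

Could several vesicles cross the laser together and count as one? B contains one vesicle per 3.3 picolitres and should produce 48,000 total events per second, or one every 21 microseconds. With a detection window of roughly one microsecond, I estimate losses of about 5% for B and 3% for A. That shifts their ratio by only about 2%. Serious compression would need a window nearer ten microseconds, which is unlikely on this fast sorter.

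I also wonder whether handling changes the number of particles. Ultracentrifugation can clump vesicles, but the stated concentrations and sizes describe the resuspended material. Tube walls and tubing can adsorb vesicles from protein-free saline during the ten-minute wait, but similar fractional losses cancel, and A's rate gives no hint of major depletion. The wait consumes only roughly 70 µl and helps flush out the previous sample. With the same saline, pressure and threshold, I can reasonably treat background as constant.

Over 15 seconds, I therefore expect about 450,000 events for A and 720,000 for B, making B 1.6 times A before subtraction. Removing 180,000 background events from each leaves about 270,000 and 540,000, recovering the twofold difference, with coincidence trimming it only slightly.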